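It is easy to read a stalled gene amplification in yeast as a call for stronger cutting. Nicking DNA on both sides of a run of repeated genes adds copies, yet two strong nicks can add fewer than a strong and a moderate one, possibly because simultaneous breaks defeat repair.

Tooth enamel regrowth holds a similar surprise. A peptide coating can guide aligned crystals in artificial saliva, while a highly supersaturated mineral solution leaves a disordered crust, probably by precipitating on its own. In both cases, extra drive yields less of the organised product.

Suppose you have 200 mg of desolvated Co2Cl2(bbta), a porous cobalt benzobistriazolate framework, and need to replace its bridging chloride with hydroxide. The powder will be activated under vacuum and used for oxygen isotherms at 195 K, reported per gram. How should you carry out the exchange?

You must choose how hard to drive a change within an ordered structure, and a hard push can open competing reactions. Here hydroxide concentration corresponds to nick strength or supersaturation, and cobalt hydroxide to the crust. The published KOH route can produce significant Co(OH)2, probably by pulling cobalt off the linker. That nonporous mass would make the framework's capacity look too low.

Laboratories' results are mixed, so check every batch. Use a weak base, in large excess so that the exchange still finishes.

1. Record the starting powder diffraction pattern.
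2. Soak the powder in 200 mL of 1 M aqueous ammonia for 24 hours at room temperature.
3. Filter, and repeat twice with fresh solution.
4. Soak in water for three days, changing it daily, and longer if it remains basic.
5. Rinse with methanol, activate under vacuum at 160 °C for 12 hours, and store under nitrogen.
6. Measure residual chlorine, and separately look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation.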